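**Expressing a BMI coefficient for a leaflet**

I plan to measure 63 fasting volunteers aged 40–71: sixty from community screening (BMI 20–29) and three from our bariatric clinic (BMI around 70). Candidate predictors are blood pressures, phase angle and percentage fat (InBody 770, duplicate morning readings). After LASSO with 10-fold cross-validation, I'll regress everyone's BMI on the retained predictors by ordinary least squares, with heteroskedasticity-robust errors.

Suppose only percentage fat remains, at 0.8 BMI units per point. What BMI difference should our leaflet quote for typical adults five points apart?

Multiplying gives 4 BMI units, but consider what produces that slope. The InBody measures impedance, estimates lean mass from body water, and assigns the remaining weight to fat. Altered hydration in severe obesity can shift this by a few points, which is minor here. More importantly, percentage fat flattens as weight rises, so your three clinic volunteers lie far above the community trend and have great leverage.

As a rough illustration, put the sixty at BMI 25 and 28% fat, with a standard deviation of seven points, and the three at BMI 70 and 55% fat. Even with no relationship at all among the sixty, the pooled slope would be about 0.7. Conversely, with a community BMI standard deviation near 2.5, even perfect correlation would give them a slope of only about 0.36. Robust errors leave the coefficient unchanged, and LASSO selection doesn't repair it.

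Don't quote 4 units, because it mostly reflects the gap between your two groups. Refit using the sixty community volunteers, accounting for sex, and quote five times that slope with its interval, labelled as applying to BMI 20–29. I would expect roughly 1 BMI unit, but the leaflet's figure must come from that refit.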